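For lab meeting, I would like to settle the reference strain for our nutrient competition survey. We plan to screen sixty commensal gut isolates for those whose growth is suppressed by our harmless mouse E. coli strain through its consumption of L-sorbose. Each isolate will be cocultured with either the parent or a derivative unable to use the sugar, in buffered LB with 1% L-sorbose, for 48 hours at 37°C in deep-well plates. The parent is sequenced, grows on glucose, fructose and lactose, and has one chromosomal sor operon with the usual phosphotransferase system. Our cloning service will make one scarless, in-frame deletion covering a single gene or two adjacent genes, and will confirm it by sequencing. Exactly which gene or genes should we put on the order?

What must this deletion achieve? I need a strain that leaves sorbose untouched but otherwise competes like the parent. The obvious choice is the transporter's membrane components, sorA and sorM.

Would that necessarily stop consumption? Only if sorbose has no other entrance, and having one sor operon doesn't establish that. The parent grows on glucose and fructose, whose phosphotransferase systems can accept related sugars. With 1% sorbose, 48 hours and LB supporting a dense population, even slow uptake could feed the remaining enzymes. Both strains might then consume sorbose, hiding real competition.

Could I delete an enzyme instead? SorE reduces sorbose-1-phosphate to sorbitol-6-phosphate, so losing it should block use whichever phosphotransferase admits the sugar. But with the main transporter intact, the mutant could accumulate a dead-end sugar phosphate and grow poorly. Isolates would then benefit from a sick competitor, producing false hits.

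What about sorD or sorC? The sorbitol pathway's dehydrogenase, SrlD, could substitute for SorD, while deleting the regulator SorC leaves all the catabolic machinery encoded. Neither gives a secure block.

Can one deletion remove both the main entrance and the reductase? Yes, because the usual order is sorC, sorD, sorF, sorB, sorA, sorM, sorE. Losing SorM, the IID subunit, should disable the dedicated transporter, and losing neighboring SorE should prevent growth on whatever enters elsewhere. A scarless deletion at the operon's end makes polarity unlikely.

So what would I order? I would order one deletion covering sorM and sorE. I am fairly confident it will give a healthy nonuser, although bypass uptake remains an inferred risk in your strain. Before ordering, confirm in your sequence that the IID and reductase genes are adjacent. Before screening, grow each strain alone for 48 hours in your buffered LB with and without sorbose, checking that only the parent depletes the sugar and that it doesn't impair the mutant.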